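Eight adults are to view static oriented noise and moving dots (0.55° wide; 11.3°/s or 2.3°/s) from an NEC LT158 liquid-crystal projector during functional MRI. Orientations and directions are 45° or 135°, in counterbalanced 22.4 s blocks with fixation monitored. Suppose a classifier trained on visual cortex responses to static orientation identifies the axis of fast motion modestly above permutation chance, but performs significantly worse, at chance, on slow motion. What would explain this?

Vision integrates over roughly 100 ms, so a moving dot leaves a neural trace along its path. Fast dots travel about 1.1° in that time, or two dot widths, making an oriented streak. Slow dots travel only 0.23° and stay nearly round. Liquid crystals also lag, but a rough response time of 20 ms adds only about 0.2° of fading tail to fast dots. Persistence would have to be several times longer to rival the visual streak.

The result is therefore best explained by motion streaks. Fast dots stimulate orientation-selective neurons tuned parallel to their path, partly reproducing the static patterns the classifier learned, whereas slow dots leave too little oriented signal.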